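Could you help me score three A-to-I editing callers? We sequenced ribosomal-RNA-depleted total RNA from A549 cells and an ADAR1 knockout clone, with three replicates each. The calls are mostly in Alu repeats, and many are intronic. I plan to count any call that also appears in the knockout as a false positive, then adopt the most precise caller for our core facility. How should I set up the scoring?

Add an ADAR1/ADAR2 double knockout before ranking anything. ADAR2 can sustain nearly half of clustered Alu editing even in non-neural cells, mainly in introns. Your rule would count that editing as error and punish the most sensitive caller.

1. Pool wild-type replicates, merge same-type mismatch regions within 100 nucleotides, and require five sites per cluster. Evaluate isolated sites separately.
2. Recount those regions in every genotype as E = G/(A+G) over reference adenosines, including T-to-C if you ignore strand. Set aside poorly covered regions.
3. Accept clusters with 1 − E(double)/E(wild type) ≥ 0.85, whatever your current clone shows. Essentially unchanged clusters are false, and the rest are ambiguous.
4. Process C-to-T and G-to-A identically, tuning thresholds until they make up only a few percent of retained clusters.

Use your existing clone to estimate ADAR1 dependence, [E(wild type) − E(single)]/[E(wild type) − E(double)], separately for introns and untranslated regions.

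Reports on the residual are mixed, so check yours by calling clusters independently in each knockout. An excess of editing-type clusters over controls reveals surviving editing, and it should vanish in the double knockout.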